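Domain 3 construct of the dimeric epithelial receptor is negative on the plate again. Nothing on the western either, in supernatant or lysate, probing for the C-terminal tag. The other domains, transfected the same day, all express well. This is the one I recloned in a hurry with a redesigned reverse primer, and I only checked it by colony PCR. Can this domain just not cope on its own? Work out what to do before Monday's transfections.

Suspect the clone before the domain. The redesigned reverse primer sits exactly where a frameshift or stray stop codon would remove the C-terminal tag, and colony PCR would miss either. That would blank both the western and a plate assay that relies on the tags. A domain that can't fold usually still shows up in the lysate.

Today, put the primer sequence you actually ordered into the vector map and translate from the signal peptide through to the end of the tag. Send the prep you transfected for whole plasmid sequencing, or Sanger reads across both junctions, and start minipreps from three or four more colonies. Then act on what you find:

- If the primer design is wrong, reorder it straight away, because every sibling colony will share the mistake. Reclone or repair by mutagenesis, allowing three or four days plus sequencing.

- If the design is right but the clone has a mutation or a wrong or reversed insert, use a sibling that sequences correctly. Single base deletions from primer synthesis usually affect only some colonies.

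- If the whole plasmid is right, check its concentration and run it on a gel, then make a fresh transfection grade prep, since a hurried miniprep can transfect badly.

On Monday, transfect only verified DNA, ideally two clones, alongside a domain that expressed well. A 2 ml culture is enough to blot supernatant and lysate at 48 to 72 hours, and 5% GFP plasmid in the mix will confirm delivery. If the sequence isn't back, let domain 3 wait a few days.

Only if a correct clone fails would I blame the domain. In that case, check the boundaries against an AlphaFold model for a clipped strand or split disulphide, and extend each end by five to ten residues. You can also express it with a neighbour, as domains 2 and 3 or domains 3 and 4. Until you have protein, record domain 3 as untested for binding.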